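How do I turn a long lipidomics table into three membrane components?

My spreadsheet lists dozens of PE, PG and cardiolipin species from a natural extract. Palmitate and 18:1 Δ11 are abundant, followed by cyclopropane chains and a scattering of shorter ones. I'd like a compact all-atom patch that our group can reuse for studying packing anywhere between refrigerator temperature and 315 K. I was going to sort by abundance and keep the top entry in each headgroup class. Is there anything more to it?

Best answer: Yes. Your top entries could give you a patch that partly gels in the cold while the full mixture stays fluid. If each pairs a saturated tail with a kinked one, you get 50% saturation whatever the spreadsheet says. You also lose the assorted lengths and kink positions that keep neighboring tails from lining up.

Deal with saturation first. Assign every chain in the table, however scarce, to a saturated, unsaturated or cyclopropanated bin. Your model must reproduce those bins along with the headgroup proportions. Calculate a bin's share as Σxᵢnᵢ/ΣxᵢNᵢ. For each lipid, x is its mole fraction, n is how many of its tails belong in the bin, and N is how many tails it has (four in cardiolipin). Accept a lipid with two kinked tails if the arithmetic calls for one.

Then deal with the lost assortment. Model all unsaturated tails as 18:1 cis-Δ9. Abandoning the native Δ11 isomer feels wrong, but a bend closer to the middle of a tail creates more disorder, which is what the trimmed mixture lacks. Model the ring-bearing tails as cy17:0 cis-9,10.

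A useful first guess is 72% POPE, 23% PG bearing two cy17:0 tails, and 5% cardiolipin bearing one oleoyl, one cy17:0 and two 16:0 tails. This works out to 39% saturated, 37% unsaturated and 24% cyclopropanated. Tune it to your bins.

Finally, test it, because the evidence is limited and not every group finds the same thing. Run the small and complete mixtures at several temperatures, repeating the coldest for a microsecond per replicate. Area, thickness and trans tail fraction should agree in magnitude and slope, without veering from a straight line on cooling.

This advice applies to structure in CHARMM36. In Martini 3 the swap makes the area too large, and permeability, compressibility and sorting near proteins are better handled with the complete mixture.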